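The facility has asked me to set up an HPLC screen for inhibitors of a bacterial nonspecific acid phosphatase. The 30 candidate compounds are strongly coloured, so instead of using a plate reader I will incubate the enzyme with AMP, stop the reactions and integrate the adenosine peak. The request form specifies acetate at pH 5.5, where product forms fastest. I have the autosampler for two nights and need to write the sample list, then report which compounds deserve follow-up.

Changing the detector does not change how the enzyme responds to pH. A compound that stimulates in acid might inhibit at pH 8, so I will give one night to each pH and run all 30 on both. The alkaline reactions will use phosphate-free buffer and longer incubations if needed, within the linear range. I will divide blank-corrected adenosine formation rates by vehicle rates at matching pH, without averaging across nights, and keep anything that reproducibly inhibits in either. Evidence for reversal is limited and comes from an artificial substrate, so these runs will test it with AMP.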